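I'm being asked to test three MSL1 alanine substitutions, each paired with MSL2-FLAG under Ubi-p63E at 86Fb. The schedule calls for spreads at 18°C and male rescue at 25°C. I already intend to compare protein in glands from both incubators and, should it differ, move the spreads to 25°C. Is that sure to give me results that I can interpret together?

No, it isn't guaranteed, though it's the right place to start. The blot tells me whether levels differ in my material. Moving to one temperature is the first fix to try, and I still have to see whether the binding result survives the move.

What I can rely on is that adult msl-1-null females with the wild-type pair of transgenes have more MSL1 and more MSL2-FLAG at 18°C than at 25°C. That runs against my GAL4/UAS instincts. It doesn't settle what happens in larvae, in males or with my substitutions, so I shouldn't predict either a rise or a match.

My order of work will be as follows.

1. I'll give every substitution a wild-type control with equal transgene copies in the same incubator. Sharing a temperature won't repair a mismatch in copy number.
2. For each genotype, I'll let one set of parents lay in several vials and divide those between 18°C and 25°C.
3. I'll dissect glands from wandering third instars of the sex I use for spreads. I must match by stage, since the cold larvae will take longer.
4. Each pair of extracts will go on one gel in a twofold series. I'll measure MSL1 and MSL2-FLAG relative to total protein.
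5. Any difference, up or down, will have to reappear in an independent rearing.

Even matched levels needn't be normal levels. Two Ubi-driven copies give adult males nearly triple the usual MSL1, so my conclusions will be about these transgenic flies.

If the blots look alike, I'll keep the original schedule. If they don't, I'll make spreads at 25°C and link localization to rescue only for the findings that hold there.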